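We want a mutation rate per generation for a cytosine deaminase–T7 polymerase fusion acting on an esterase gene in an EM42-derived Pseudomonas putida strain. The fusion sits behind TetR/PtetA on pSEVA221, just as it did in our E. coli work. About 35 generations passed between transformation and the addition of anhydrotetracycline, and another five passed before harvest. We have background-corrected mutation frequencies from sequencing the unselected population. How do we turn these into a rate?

Most people would divide by the five induced generations. But mutations accumulate in both periods, so for rare, neutral changes the frequency is

f = 35r₀ + 5r₁,

where r₀ and r₁ are the uninduced and induced rates. Dividing by five requires r₀ to be negligible. In this host, however, a TetR/PtetA cassette that is tight in E. coli can be almost fully on without inducer, even on low-copy pSEVA221. Expect about 1-fold induction. Then r₀ ≈ r₁, the rate is f/40, and f/5 is eight times too high.

The evidence for this loss of control is narrow, and other labs have inducible Tet designs, some identically named. Check yours by putting GFP in the same cassette and backbone. Run cytometry in both hosts at zero, one and two hours, with zero and full inducer, alongside empty-vector cells. From the medians, calculate (induced − empty)/(uninduced − empty).

If the P. putida peaks are bright and overlapping, with a ratio near one, count generations from transformation. If they separate, sequence a pre-induction sample and subtract its frequency before dividing by five.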